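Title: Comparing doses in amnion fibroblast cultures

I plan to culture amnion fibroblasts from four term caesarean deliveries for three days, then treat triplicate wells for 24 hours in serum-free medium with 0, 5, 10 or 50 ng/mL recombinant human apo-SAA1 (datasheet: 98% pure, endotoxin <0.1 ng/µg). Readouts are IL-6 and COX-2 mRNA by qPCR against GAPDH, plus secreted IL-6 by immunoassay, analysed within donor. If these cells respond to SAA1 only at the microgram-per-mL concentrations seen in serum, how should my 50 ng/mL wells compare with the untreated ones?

The treated wells receive both SAA1 and whatever accompanies it, so contaminants do not cancel against untreated wells, even within a donor. Endotoxin is the obvious candidate. At less than 0.1 ng per µg, a 50 ng/mL dose brings less than 5 pg/mL. That can stimulate sensitive monocytes, but fibroblasts generally need far more, often roughly nanograms per mL. Serum-free medium also deprives them of most of the LPS-binding protein and soluble CD14 that enable responses to traces. Producing a clear signal would take unusual sensitivity or substantial macrophage carryover, with endotoxin near the datasheet limit, which is unlikely.

If the protein was made in E. coli, bacterial lipoproteins are another possibility, since they activate TLR2 and escape the endotoxin assay. They can matter at microgram doses of recombinant SAA1. Here, however, 98% purity implies only about 1 ng/mL of total protein impurities, of which active lipoprotein would probably be a small fraction. This is not strictly excluded, but it is unlikely to drive a substantial response.

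Serum withdrawal may itself shift IL-6, COX-2 or GAPDH. That effect should cancel, because all wells undergo the same medium change for the same time, and analysis within donor handles differing baselines. The protein's diluent should cancel too, provided the zero wells receive it.

On the stated assumption, 50 ng/mL is at least twentyfold below the active range, so those wells should look essentially like the untreated ones. IL-6 and COX-2 mRNA should be near a fold change of one, secreted IL-6 should remain at each donor's baseline, and there should be no consistent trend across 5, 10 and 50 ng/mL. A reproducible rise would count against the assumption, with TLR2-active contamination worth checking at that point. Adding a microgram-per-mL dose and an IL-1β control would help show that flat results came from responsive cells.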